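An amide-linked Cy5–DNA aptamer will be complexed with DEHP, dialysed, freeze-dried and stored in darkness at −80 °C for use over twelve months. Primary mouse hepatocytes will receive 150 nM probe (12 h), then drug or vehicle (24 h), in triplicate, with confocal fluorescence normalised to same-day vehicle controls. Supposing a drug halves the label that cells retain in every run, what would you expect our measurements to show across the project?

The main time-dependent risk is deterioration of the stored probe. Labelled DNA commonly lasts a year or more at −20 °C, and the amide linkage is robust. Drying, darkness and a further 60 degrees of cooling should limit annual losses to roughly a few percent or less. Even a 20% loss would affect both groups equally, turning readings of 100 and 50 into 80 and 40. Storage would matter only if the signal approached background, which probably requires a many-fold loss.

Saturation is another possibility. Uptake occurs before treatment, so any limit on it is shared by both groups. Even hundredfold accumulation of 150 nM probe gives about 15 µM, well below the roughly millimolar levels associated with strong self-quenching. With unsaturated detector settings, fluorescence should be approximately proportional to retained label.

Drug-treated cells should therefore show about 50% of the same-day vehicle signal, after background subtraction, throughout the twelve months. Absolute brightness will vary between isolations and imaging sessions, but the ratio should show no systematic drift with stock age. That result describes retention of the Cy5 label, which need not follow the non-covalently bound DEHP.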